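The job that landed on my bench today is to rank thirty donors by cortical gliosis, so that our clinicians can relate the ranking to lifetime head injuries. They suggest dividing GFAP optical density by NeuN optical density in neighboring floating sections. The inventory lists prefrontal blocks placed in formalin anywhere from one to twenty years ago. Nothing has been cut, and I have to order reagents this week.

That score could end up ranking time in the jar. NeuN fades with prolonged fixation while GFAP may intensify, and both changes would push the ratio upward. Nissl and Iba1 also fade, so neither gives me a stable reference.

My biggest decision is the NeuN order. Rabbit ab177487 is fine at a year but may give almost nothing from five onward, leaving me dividing by nearly zero. I'll buy mouse ab104224 for its ability to label twenty-year material. Clonality and popularity wouldn't tell me that.

I'll pilot it on the longest- and shortest-fixed blocks, using hot citrate retrieval and 1:5,000 for 18 hours at room temperature. I want nuclei throughout the gray matter in both before I lock the development time and camera settings.

Then I'll average fields per donor and model each marker separately as intensity = intercept + b₁ × injury history + b₂ × fixation years. The evidence for these drifts is thin, and GFAP doesn't rise in everyone's hands, so I'll inspect our own slopes before giving the clinicians anything.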